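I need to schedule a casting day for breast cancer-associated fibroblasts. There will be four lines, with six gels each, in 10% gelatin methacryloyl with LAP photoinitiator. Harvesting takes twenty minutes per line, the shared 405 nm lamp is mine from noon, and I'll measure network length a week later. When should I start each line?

Working backwards, I notice that every cell passes through a chemical reaction before I measure anything. Cells react to such treatment, and the reaction can masquerade as their baseline. Electrophysiologists have to allow waiting time because simply attaching a pipette excites neighbouring cultured neurons. My disturbance would be curing, and a damaged line would look like a poor network builder.

My extra time has to come beforehand. Even mild LAP and light can kill pancreatic stellate cells, probably via radicals, and N-acetylcysteine pretreatment improves their survival and networking. My lines may differ, so I'll pilot with and without it, using live/dead staining. If it helps, I'll start the first line in 5 mM at 9:30, wash three times in PBS at 11:30, harvest, and cure at noon. The others will follow at half-hour intervals.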